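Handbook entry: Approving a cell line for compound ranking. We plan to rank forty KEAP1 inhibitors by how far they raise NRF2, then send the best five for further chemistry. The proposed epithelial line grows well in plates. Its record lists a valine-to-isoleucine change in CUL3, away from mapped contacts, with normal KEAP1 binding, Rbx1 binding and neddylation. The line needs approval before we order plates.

The ranking depends on this ligase degrading NRF2. Even a mild cullin change can leave assembly intact while weakening the adaptor's hold on substrate, making good inhibitors look inactive. Evidence for this is limited to one variant and another substrate, so test the line before deciding.

1. Deplete CUL3 and KEAP1 separately here and in several wild-type lines, and verify knockdown. If NRF2 rises only in the controls, there may be no activity left to inhibit.
2. Express vector, wild-type CUL3 or variant at matched cullin and KEAP1 levels. Use a nonsaturating dose at which wild type clearly lowers NRF2, so that a defect can show.
3. Briefly inhibit the proteasome, pull down KEAP1 and compare NRF2 per recovered KEAP1 in all three conditions. This measures capture, which the record omits. The inhibitor keeps unequal NRF2 inputs from hiding weak binding.
4. Check NRF2 half-life, ubiquitination and mRNA, because abundance also reflects synthesis.
5. Approve the line if capture, turnover and the depletion response are normal. Otherwise, rank the compounds in a responsive wild-type line.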